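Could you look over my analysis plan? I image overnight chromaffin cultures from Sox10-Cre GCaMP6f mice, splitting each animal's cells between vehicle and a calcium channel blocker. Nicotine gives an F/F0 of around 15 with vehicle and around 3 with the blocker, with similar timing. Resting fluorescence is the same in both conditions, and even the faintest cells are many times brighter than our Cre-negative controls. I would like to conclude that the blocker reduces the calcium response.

Comparing peak F/F0 is the standard approach, and its weakness is that it cancels expression only when the indicator supplies most of the baseline. With patchy labeling, as TH-Cre can produce, barely fluorescent cells may give severalfold smaller ratios with normal timing. Autofluorescence left in F0 is the plausible reason.

Your baselines match between conditions and sit far above the Cre-negative level, so weak expression cannot explain your reduction. Go ahead with the ordinary analysis.

1. Subtract cell-free background and take each cell's mean fluorescence before nicotine as F0.
2. Calculate peak F/F0, time to peak and half-width, using the same windows for both conditions.
3. Average the cells within each condition for each mouse, then compare the paired averages, since the animal is your independent replicate.
4. Show resting fluorescence beside the amplitudes so that readers can see that it matches.

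You have no need to separate brightness classes or change drivers. If the reduction holds across animals, conclude that the blocker reduces the nicotine-evoked calcium response. State its size in terms of fluorescence, because GCaMP is not linear in calcium.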